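The substitution L95D stops copies of a horse virus's Rev protein from sticking together. It also keeps Rev from accumulating in the nucleus, where it collects RNA for export. Export therefore fails even for RNAs that need little self-association, and the requirement is overstated.

A fungal protein stripped of a long predicted secretion signal may no longer trigger its plant immune receptor, though the intact protein does. Possibly the missing stretch also supports stability or recognition. Both designs assume that an alteration does only what it was chosen to do.

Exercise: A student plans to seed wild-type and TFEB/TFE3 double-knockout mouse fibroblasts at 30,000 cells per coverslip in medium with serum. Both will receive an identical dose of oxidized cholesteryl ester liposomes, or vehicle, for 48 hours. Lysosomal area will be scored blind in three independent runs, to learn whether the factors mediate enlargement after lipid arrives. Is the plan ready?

Solution: The plan uses one drastic alteration without testing what it should have spared. As with Rev's location, and perhaps the fungal protein's stability, a precondition of the assay could vanish unnoticed. Here that precondition is lipid delivery. Without it, knockout lysosomes would stay the same size, and the student would wrongly take that as proof of mediation.

Such knockouts can accumulate less dextran and show no cholesterol gain from liposomes even in rich medium. Reduced pinocytosis is the probable reason, but results differ among laboratories, so the plan needs an uptake pilot.

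The student should vary dose and time, sampling early and taking the knockout to higher doses while watching for vehicle toxicity. Load is the cholesterol in washed, treated cells minus that in vehicle controls, each per milligram of protein. The main experiment should add concentrations that equalise this load. If none do, the student should try another delivery route, or load cells before acutely depleting the factors.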